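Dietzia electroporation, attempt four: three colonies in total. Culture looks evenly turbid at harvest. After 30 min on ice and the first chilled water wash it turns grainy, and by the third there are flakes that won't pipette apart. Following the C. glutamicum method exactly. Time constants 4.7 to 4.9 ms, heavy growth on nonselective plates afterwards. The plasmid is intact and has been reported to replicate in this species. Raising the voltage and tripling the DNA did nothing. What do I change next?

Change the wash temperature first. Skip the 30 minutes on ice, wash at room temperature and chill only the finished suspension, using it straight away. Dietzia has a hydrophobic, mycolic acid-rich surface, and cold washes can make such cells clump even when they suit a relative like C. glutamicum. Clumps probably shield cells from the DNA and expose them unevenly to the pulse. The time constants and survival argue against salt or excessive killing.

Spin gently, around 3,000 g, and disperse each pellet in a small volume before topping up. Using 10% glycerol with 0.05% Tween 80 for every wash and the final suspension may also help, as may the same Tween concentration in the growth medium.

Cold isn't certain to be the cause, so split one culture four ways: cold or room temperature washes, each with or without Tween. You'll see which stays smooth by the second wash. Match the final densities, chill equally and pulse all four at your original settings with 100 to 500 ng DNA. Recover for four to six hours at 30 °C and give the plates a week. Include a no-DNA control, and omit any 46 °C heat shock from the Corynebacterium method unless you test it alongside.

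If smooth suspensions still fail, suspect restriction and try plasmid from a dam/dcm-negative E. coli. Check your three colonies by PCR, too: if they're real, plasmid recovered from them should transform much better if restriction is the barrier. After that, try harvesting earlier and titrating glycine from 0.5 to 2% to weaken the wall.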